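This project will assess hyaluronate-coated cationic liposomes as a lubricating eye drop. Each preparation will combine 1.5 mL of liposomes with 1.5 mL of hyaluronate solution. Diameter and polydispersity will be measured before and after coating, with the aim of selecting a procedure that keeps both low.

The primary comparison will be slow against rapid addition. With Eudragit S100, rapid addition yields smaller, more uniform coated liposomes, an advantage that comparisons among slow rates miss. To check hyaluronate, triplicate aliquots of one stock will enter vigorously stirred excess polymer at 10 µL/s, at 250 µL/s or as one quick injection. Changes from uncoated values will be compared. Persistent aggregation will prompt both reduced and increased hyaluronate levels, because too little polymer aggregates liposomes while more may not help. We will adopt 250 µL/s unless another condition performs better.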